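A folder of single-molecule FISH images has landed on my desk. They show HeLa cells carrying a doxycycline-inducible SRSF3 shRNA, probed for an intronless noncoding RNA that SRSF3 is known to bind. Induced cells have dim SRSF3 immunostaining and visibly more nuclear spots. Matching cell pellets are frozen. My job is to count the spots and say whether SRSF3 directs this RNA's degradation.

A spot looks the same whatever allowed the molecule to survive. Depleting SRSF3 in HeLa also reduces the exosome adaptor NEXT, and I have no reason to think a hairpin avoids that. Even this bound RNA could be piling up because its decay machinery has dwindled.

Before interpreting counts, I will lyse some pellets and blot for the NEXT subunits RBM7, ZCCHC8 and MTR4, plus SRSF3, RRP40 and a loading control. The extent of the loss is not well established, so I will gauge it against diluted uninduced lysate. Measuring their mRNAs would not suffice, because MTR4 protein can drop while its message holds steady.

I will also assay a promoter upstream transcript in nuclear RNA, using RRP40 depletion as a positive control. A parallel rise would suggest a general decay defect. Cytoplasmic spots need counting too, since reduced export could crowd the nucleus.

If NEXT is down, my report will name its loss as a possible cause and propose imaging a binding-site mutant in cells with normal SRSF3.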